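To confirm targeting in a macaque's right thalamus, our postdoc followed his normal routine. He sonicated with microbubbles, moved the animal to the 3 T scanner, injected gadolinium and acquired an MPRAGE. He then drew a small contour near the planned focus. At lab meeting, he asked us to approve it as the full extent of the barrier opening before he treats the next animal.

We cannot yet call that the full extent, because patchy gray matter enhancement is easily lost on MPRAGE. Changing to FLASH would be a partial remedy, as contrast-filled vessels would stay bright and could enter the contour.

Next time he should run MPRAGE before injection and use T1-SPACE afterward. This T1-weighted 3D variable-flip-angle turbo spin echo removes much of the signal from moving blood while preserving tissue enhancement. He should load the T1 preset, enter TR 700 ms and TE close to 6.4 ms, and choose half-millimeter isotropic voxels. The dose is 0.1 mmol/kg, with piloted timing kept identical across animals.

Once the images are registered, he should search the beam's whole length. Before accepting a focus, he should see dark large vessels, no counterpart in the left thalamus, and no sign in any of three planes that it is a vein or the neighboring choroid plexus.

Because support is thin and findings elsewhere are inconsistent, he should initially keep his post-contrast MPRAGE too, alternate the order, and compare contrast-to-noise.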